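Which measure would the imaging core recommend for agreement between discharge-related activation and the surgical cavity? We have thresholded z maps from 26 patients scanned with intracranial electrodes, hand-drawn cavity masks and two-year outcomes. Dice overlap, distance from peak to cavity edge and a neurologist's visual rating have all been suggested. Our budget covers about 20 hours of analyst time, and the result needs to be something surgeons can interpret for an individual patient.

I'd use distance from the peak to the cavity edge. Surgeons already think in millimetres, and the peak's position does not depend on your threshold. Dice changes with both threshold and cavity size, so a small activation wholly inside a large resection scores badly.

Measure in each patient's preoperative T1 space using a signed distance transform of the mask, with negative values inside. Before looking at outcomes, fix one map per patient, such as the discharge type closest to seizure onset, and take its highest positive peak. Prespecify concordance as inside, with 10 and 20 mm margins as sensitivity checks, since 26 patients cannot support optimising a cutoff.

Predict only from clearly dominant peaks, and call a map discordant only if no significant cluster was resected. Report other spared peaks as indeterminate, because electrode dropout can demote the important activation to a weaker cluster. This may not hold everywhere, so check that group's outcomes separately and repeat at a stricter threshold.

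Allow roughly nine hours for registration and mask checks, three for scripting, five for statistics and figures, and three in reserve. Watch for tissue collapse into the cavity. Plot every patient's distance by outcome, Engel I versus the rest, and give predictive values with exact confidence intervals, which will be wide.

A visual rating, blind to outcome, is the best secondary measure when maps have several similar peaks, and it costs little analyst time. If the question is how much activation was removed, use the percentage of the main cluster resected.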